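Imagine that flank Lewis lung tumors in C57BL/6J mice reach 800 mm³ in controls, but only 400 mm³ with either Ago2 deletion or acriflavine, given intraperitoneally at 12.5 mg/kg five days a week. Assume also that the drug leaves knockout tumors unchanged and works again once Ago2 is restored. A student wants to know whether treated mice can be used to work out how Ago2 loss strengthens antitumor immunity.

Write the treated-to-control volume ratio as R = A × N, where A is the factor that requires adaptive immunity and N covers everything else. Here R = 400/800 = 0.5. That fits A = 0.5 with N = 1 just as well as the reverse. Knockout and rescue controls cannot separate these, because either factor could depend on Ago2.

Rag2-deficient mice lack T and B cells, which sets A to 1. Measuring drug against vehicle, and knockout against wild type, in those hosts therefore estimates each N, giving A = R/N. Expect N near 1 for deletion but near 0.5 for acriflavine.

Volume also says nothing about a tumor's composition, so divide its CD45+ count by its mass in milligrams. Deletion raises this density about threefold, while acriflavine roughly halves it, for reasons still unsettled.

Because laboratories report differing outcomes, measure both quantities yourself, counting cells in all groups around treatment day five and about 17 days after implantation. Unless the drug matches the knockout in both immune dependence and direction of infiltration, study the mechanism with the knockout.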